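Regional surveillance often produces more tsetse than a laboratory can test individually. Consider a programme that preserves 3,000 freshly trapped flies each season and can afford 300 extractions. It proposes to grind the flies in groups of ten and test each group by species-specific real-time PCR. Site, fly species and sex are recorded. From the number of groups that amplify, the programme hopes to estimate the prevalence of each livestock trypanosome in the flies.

Pools should be assembled from heads with their proboscides attached. A single abdomen containing an infected meal can turn a whole pool positive. Such DNA is reportedly detectable for up to eight days in the abdomen, whereas the head loses it within one.

The expected background per fly is approximately the infected share of meals, times the days of detectability, divided by the days between feeds. If 2% of meals carry a given parasite and flies feed every third day, this is about 5% for abdomens and under 1% for heads. Roughly four in ten whole-fly pools could then amplify with no infected fly present. A cycle threshold cutoff is no cure, because a recent meal may contain more target than a light infection.

The procedure is as follows.

1. Collect into 95% ethanol and record wing fray.
2. Detach each head and proboscis with a fresh blade, retaining the bodies separately.
3. Combine ten heads from the same site, species and sex. Freeze in liquid nitrogen, crush, purify on a column of adequate capacity and elute in about 60 µL.
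4. Confirm that one known positive remains detectable among nine negatives.
5. Assay T. vivax, T. congolense and T. brucei. The last deserves inclusion because heads are positive far more often than dissected salivary glands. Sodalis is also detectable, although co-occurrence requires individual flies.
6. Include a tsetse DNA control and sequence representative positives.
7. Estimate prevalence as 1 − (1 − P)^(1/k), where P is the fraction of positive pools and k is the pool size.

The estimate describes head positivity, which includes some very recent meals, excludes infections restricted to the midgut, and does not establish infectiousness. Evidence for the clearance windows is preliminary, and real-time assays may lengthen them. Matched abdomen pools show how much the tissue matters locally, while questions of maturity require dissection.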